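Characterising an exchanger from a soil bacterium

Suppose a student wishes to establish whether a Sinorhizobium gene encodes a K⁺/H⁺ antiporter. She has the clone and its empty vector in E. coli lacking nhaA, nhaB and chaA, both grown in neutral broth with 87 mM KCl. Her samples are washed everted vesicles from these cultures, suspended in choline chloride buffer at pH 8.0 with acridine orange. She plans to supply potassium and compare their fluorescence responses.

Her plan is sound. Added potassium causes trouble when antiport is judged by the growth of living cells in alkali. In that setting it helps the host tolerate pH 8.0, so negative controls grow, and a clear answer calls for leaving KCl out of the medium.

Here the measurement is made on washed vesicles. Nothing has to grow at pH 8.0, and the broth served only to produce membranes. Its KCl can stay, while the potassium added to the cuvette is the substrate needed to produce a signal.

The assay therefore proceeds in the ordinary way. Use equal amounts of membrane protein from the two strains. Energise the vesicles with a respiratory substrate, such as Tris–D-lactate, and wait for fluorescence to settle as their interiors acidify. Then add sodium-free KCl, so that sodium exchange cannot be mistaken for potassium exchange. Calculate percentage dequenching as 100 times the fluorescence recovered, divided by the fluorescence lost on energisation. Reproducible recovery above that of the empty-vector vesicles indicates K⁺/H⁺ antiport.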